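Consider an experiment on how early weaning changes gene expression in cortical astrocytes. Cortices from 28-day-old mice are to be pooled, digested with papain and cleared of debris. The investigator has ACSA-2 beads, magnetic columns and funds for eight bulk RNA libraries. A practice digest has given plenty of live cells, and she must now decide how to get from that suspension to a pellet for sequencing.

The usual choice, direct ACSA-2 selection, can leave only about 60% astrocytes. Roughly a third of the cells may be O4-positive oligodendroglia, probably because some share the ACSA-2 antigen. Remove them first. Incubate the cleared suspension with anti-O4 beads, pass it through a magnetic column, and collect the flow-through and washes. Only then add ACSA-2 beads and select on fresh columns. Expect around 85% astrocytes, with about 6% O4-positive cells remaining. These estimates rest on limited evidence, so sort a divided suspension both ways and stain for both markers.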